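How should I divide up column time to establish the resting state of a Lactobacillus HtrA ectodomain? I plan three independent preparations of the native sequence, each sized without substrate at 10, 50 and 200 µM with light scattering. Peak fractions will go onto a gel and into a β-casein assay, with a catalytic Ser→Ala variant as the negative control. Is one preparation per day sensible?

**Best answer:** An inactive variant in an assembly project raises the question of whether a proxy is supplying the result, because replication would simply repeat any quirk of that proxy. With HtrA, the Ser→Ala change can yield mostly hexamer where the wild type is monomeric. The reason is unsettled, and ligand removal cannot rule out the mutation's influence.

However, the mutation would have to be in the protein being sized. Yours appears only in a control tube of the activity assay, and every mass will come from wild type.

Go ahead with one preparation per day, running its three loads together, for nine runs in all. Treat the preparations as your replicates, and report the state of the full-length, active peak, whether or not it is the familiar trimer.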